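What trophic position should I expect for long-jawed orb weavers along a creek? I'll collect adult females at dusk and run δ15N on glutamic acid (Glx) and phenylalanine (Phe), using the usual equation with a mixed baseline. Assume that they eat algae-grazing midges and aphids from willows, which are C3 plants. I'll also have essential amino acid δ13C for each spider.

Ask which animals "the usual equation" was built on. A predictor treats the rates of its founding cases as universal, so it overshoots wherever the new case has less of something. In macaque gene therapy, for instance, experience with HIV antibodies can exaggerate the risk that another antibody will be rejected, possibly because the HIV ones are so heavily mutated.

Your equation expects every consumer to widen the Glx−Phe gap by about 7.6‰. That suits the insects, but overshoots for their predator. You would probably get around 2.25 for animals that belong at 3, and might wrongly infer that they eat plant material.

Spiders apparently contribute only about 1.9‰, so take their contribution out and count it as one whole step:

TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89)/7.64

Use β = 3.4f − 8.4(1 − f), where f is each spider's algal protein fraction, estimated from your carbon data. Don't divide everything by 1.9, because the insect steps remain normal.

The constant comes from sparse feeding evidence that excludes web builders, although field values are compatible with it. Run the midges and aphids through the ordinary equation too, and check that your corrected spiders land roughly one level above them.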